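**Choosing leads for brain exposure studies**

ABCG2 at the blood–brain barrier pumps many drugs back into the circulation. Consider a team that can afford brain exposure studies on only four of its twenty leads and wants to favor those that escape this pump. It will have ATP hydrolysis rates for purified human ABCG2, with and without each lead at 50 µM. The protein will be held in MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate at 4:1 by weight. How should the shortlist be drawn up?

The shortlist depends on knowing which leads are transported, and a fall in the nanodisc rate cannot settle that. Topotecan is an ABCG2 substrate, but at 50 µM it depresses hydrolysis in these discs while stimulating it in liposomes. A team that reads every decrease as "inhibitor, so not pumped" could advance exactly the kind of molecule it meant to avoid. How far this behavior extends to other drugs is unsettled, so each lead that depresses the rate needs three further steps.

First, reconstitute ABCG2 into liposomes of brain polar lipid and cholesterol at 4:1, using 100 parts lipid to one part protein, all by weight.

Second, measure hydrolysis at 37 °C in 2 mM ATP and 10 mM MgCl₂, with and without 50 µM lead. Divide the treated liposome rate by the untreated liposome rate. The choice of denominator is critical. Basal activity is much higher in discs, and a stimulated liposome sample can still be slower than a depressed disc sample.

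Third, measure accumulation of the lead itself in the liposomes, in the presence and absence of ATP. Showing that it competes with another substrate does not demonstrate transport. For the positive control, use 50 µM estrone-3-sulfate with tritiated tracer at 30 °C, in 2 mM ATP and 5 mM MgCl₂. The assay works for this control but must be validated for each lead, and a blank result alone does not clear a compound.

These conditions are serviceable, although they have not been shown to outperform others.

When ranking, move leads with ATP-dependent uptake down the list, whatever they did in discs. Treat those that stimulate hydrolysis without detectable uptake as possible substrates. Give the four places preferentially to leads that show neither stimulation nor uptake in an assay validated for them.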